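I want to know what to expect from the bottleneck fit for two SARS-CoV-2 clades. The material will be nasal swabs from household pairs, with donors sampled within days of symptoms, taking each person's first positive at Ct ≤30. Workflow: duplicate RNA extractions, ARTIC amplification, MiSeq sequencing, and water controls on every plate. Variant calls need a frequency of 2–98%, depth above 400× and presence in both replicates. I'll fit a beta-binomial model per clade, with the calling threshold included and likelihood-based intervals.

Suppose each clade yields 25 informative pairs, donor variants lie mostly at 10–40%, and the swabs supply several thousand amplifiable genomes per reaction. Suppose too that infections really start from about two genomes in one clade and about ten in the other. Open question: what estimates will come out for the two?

Let's first see what the two bottlenecks do to a donor variant. At frequency p, its chance of missing all N founders is (1 − p) to the power N. With two founders, variants at 10%, 25% and 40% are lost about 81%, 56% and 36% of the time, and they sometimes fix. With ten, losses fall to about 35%, 6% and under 1%, and recipients usually stay polymorphic. Those patterns are easy to distinguish with 25 informative pairs each.

Could requiring both replicates discard transmitted variants and make the bottleneck look narrower? It would have to remove a sizeable share of them. One founder in ten starts at 10%, and one in two starts at 50%. With several thousand amplifiable genomes, even a 5% variant has a hundred or more templates and about 20 reads at minimum depth, so both replicates should detect it. Dropout is concentrated near 2%, and our model already allows for variants falling below that threshold. The extra loss is small, while the filter removes artefacts that could masquerade as shared variants.

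We should also consider frequency changes between transmission and swabbing, which the fit can mistake for a tighter bottleneck. Two founders give a variance of about p(1 − p)/2 and ten give p(1 − p)/10, so the larger estimate is more sensitive. But the beta-binomial allows for early stochastic growth, and early sampling limits further drift. Some downward shift is plausible, but collapsing ten to two would need extra variation several times that from the bottleneck itself.

We should therefore get estimates near two and near ten. As rough guides, the intervals might be 1–3 and 6–16, depending on the number of independent variants per pair. The larger estimate will be less precise and may land slightly low, but the clades should separate clearly.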